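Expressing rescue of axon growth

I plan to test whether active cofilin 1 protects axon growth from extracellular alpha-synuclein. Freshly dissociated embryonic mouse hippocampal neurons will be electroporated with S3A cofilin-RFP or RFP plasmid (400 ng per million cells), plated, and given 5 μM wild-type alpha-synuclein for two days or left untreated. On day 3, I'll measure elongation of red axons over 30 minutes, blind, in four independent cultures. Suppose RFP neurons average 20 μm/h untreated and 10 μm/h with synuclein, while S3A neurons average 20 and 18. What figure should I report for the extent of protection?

Protection is best expressed as the fraction of the synuclein-induced deficit that is prevented, with each construct compared against its own untreated baseline. RFP neurons fall from 20 to 10 μm/h, a loss of 50%. S3A neurons fall from 20 to 18 μm/h, a loss of 10%.

One possible concern is that electroporation changes membranes or selects hardy neurons, blunting their response to synuclein and imitating rescue. To explain these numbers, it would have to remove most of the sensitivity in the S3A group alone. Yet the RFP neurons receive the same pulse and DNA dose, are likewise selected by red fluorescence, and still lose half their growth rate. The defect is plainly present after electroporation, so the procedure does not account for the difference.

Another possibility is that active cofilin simply accelerates all axons, offsetting the defect without reducing sensitivity to synuclein. That would require an increase of about 8 μm/h, or 1.8-fold, which should be evident in untreated S3A neurons. They instead grow at the same 20 μm/h as the controls, so a general acceleration is not supported.

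The figure to report is 80% protection, calculated as (18 − 10)/(20 − 10). A suitable statement is that S3A cofilin reduced the inhibition of axon elongation by alpha-synuclein from 50% to 10%, preventing about 80% of the deficit measured on day 3. Growth was maintained at 90% of the untreated rate, but that percentage describes remaining growth and would overstate the protection. The four mean rates should accompany the figure, with uncertainty drawn from the four cultures and the construct-by-treatment interaction as the test of rescue.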